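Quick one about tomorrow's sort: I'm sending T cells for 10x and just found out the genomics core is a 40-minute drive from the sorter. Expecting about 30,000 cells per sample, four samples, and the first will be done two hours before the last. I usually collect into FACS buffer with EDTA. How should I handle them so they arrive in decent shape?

Swap the FACS buffer for an EDTA-free collection medium, keep the cells on ice, and do the final wash and count at the core. EDTA can inhibit reverse transcription, while healthy T cells generally tolerate three hours cold with some protein around them.

Tonight, coat 1.5 mL low-bind tubes with 1% BSA or FBS. Tomorrow, sort into about 300 µL of cold RPMI with 10% FBS, using a viability dye and a 100 µm nozzle if available. PBS with 1% BSA is a good alternative if the core prefers no serum. Mix each tube gently when it finishes and put it on wet ice. Keep the waiting samples cold too, so all four have similar handling, and sort the most fragile last. Avoid running both controls first and both treated samples last. Transport them together, upright in a cooler.

Your bigger risk is losing cells in the wash. Spin just once at 300 to 400 g for 5 to 8 minutes at 4°C, ideally in a swinging bucket. You probably won't see a pellet, so mark where it should be, leave about 25 to 30 µL, and resuspend gently in that. Save the supernatant until you've counted. A sorter count of 30,000 often becomes 15,000 to 20,000 cells, giving roughly 500 to 800 per µL. Count only 2 to 3 µL, look for viability above 85 to 90%, and load promptly. Expect data from around half to two thirds of the cells loaded.

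Call the core today to confirm the buffer and loading volume, then again as you leave so the reagents are ready. If you already have hashtag antibodies working, add them during staining and pool before spinning, which gives a safer pellet, provided the core can accommodate the total. Fixation is only worth considering if loading might slip to another day, and it needs a compatible 10x workflow and costs cells you can't easily spare.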